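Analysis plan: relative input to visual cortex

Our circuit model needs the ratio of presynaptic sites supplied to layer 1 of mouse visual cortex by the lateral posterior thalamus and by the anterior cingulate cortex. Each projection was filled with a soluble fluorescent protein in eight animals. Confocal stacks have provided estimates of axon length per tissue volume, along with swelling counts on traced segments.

A ratio of swelling counts could rank these inputs wrongly. Counts admit swellings without synapses and omit synapses between swellings, and either error may differ between projections. A shared correction factor would simply divide out and hide the problem. Existing evidence is sparse and mixed, and does not separate pathway from method, so we will calibrate each projection ourselves.

1. We will compute raw varicosity density as count over traced length, N / L.
2. On matched axons in volume electron microscopy, we will score swellings for their synaptic fraction, p, and also inspect shafts to obtain the optically detected fraction of presynaptic sites, s.
3. We will multiply p × N / (s × L) by each projection's axon length per volume, then take the ratio.
4. Intervals will include uncertainty in p and s and resampling of animals.

If calibration proves impossible, we will present the raw ratio with a labelled sensitivity range, varying stated values of p and s independently for each projection. Any model conclusion that reverses within that range will be reported as unresolved.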